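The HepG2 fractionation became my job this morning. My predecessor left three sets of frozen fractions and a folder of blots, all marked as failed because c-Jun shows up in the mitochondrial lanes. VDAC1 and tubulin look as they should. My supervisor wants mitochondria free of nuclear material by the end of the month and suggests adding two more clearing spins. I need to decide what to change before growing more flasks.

Before changing anything, I should ask whether these batches really failed. The verdict rests entirely on c-Jun, and HepG2 cells keep some c-Jun in their mitochondria. Even a perfect separation could look like this. Extra clearing would eat into my yield without removing protein that belongs to the organelle. Switching to Jun-D, STAT3 or RelA would leave me with the same ambiguity.

For now, purity is simply unknown, and histone H3 can settle it using the frozen material. I'll borrow an antibody and run all three fractions from each set at 20 µg per lane. H3 sits around 17 kDa, so I mustn't run the dye off, and I'll use the 0.2 µm membrane.

If the nuclear lanes light up strongly while the mitochondrial lanes stay blank or nearly so on a long exposure, the batches pass, given that the other two markers are already satisfactory. Only a definite H3 band would persuade me to add a clearing spin or ease off the homogenizer.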